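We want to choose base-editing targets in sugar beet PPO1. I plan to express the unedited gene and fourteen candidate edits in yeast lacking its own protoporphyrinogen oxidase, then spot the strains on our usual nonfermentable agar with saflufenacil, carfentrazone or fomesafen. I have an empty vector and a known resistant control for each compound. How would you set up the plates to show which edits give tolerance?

Settle the pH for each herbicide before plating the edits. Yeast running on Bassia scoparia PPO1 is inhibited more by saflufenacil at pH 3 than at pH 6, and more by carfentrazone at pH 6. Expect something similar with beet, and check it, since one medium could let unedited PPO1 pass as tolerant.

1. Pour glycerol-ethanol agar at both pH values, mixing in each herbicide at 0, 5, 20, 100 and 500 µM with equal DMSO.
2. Spot the unedited, resistant and empty-vector strains.
3. Confirm that only strains carrying PPO grow without herbicide.
4. For each compound, take the pH and lowest dose that stop the unedited strain and spare the resistant one.

For reference, the Bassia enzyme separates well with 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, hundreds of times the enzyme IC50s. Surface-applied fomesafen fails there at either pH, despite being a potent enzyme inhibitor.

Screen the fourteen edits under the conditions that pass, and move any compound that cannot stop the unedited strain to enzyme or plant assays.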